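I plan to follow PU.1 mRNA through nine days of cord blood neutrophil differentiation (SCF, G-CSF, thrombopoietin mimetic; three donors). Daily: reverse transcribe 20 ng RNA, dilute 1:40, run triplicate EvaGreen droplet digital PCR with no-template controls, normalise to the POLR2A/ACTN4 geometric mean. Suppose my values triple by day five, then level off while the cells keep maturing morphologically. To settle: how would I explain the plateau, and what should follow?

Let's first ask whether we could hit a ceiling. Twenty nanograms represents roughly 2,000 to 4,000 cells, so even a fortieth of the whole reaction is only 50 to 100 cells' worth. At perhaps 100 transcripts per cell, we load at most about 10,000 copies, whereas 20,000 droplets quantify up to roughly 100,000. Saturation is unlikely, and 20 ng won't strain the reverse transcription.

Could our references flatten the curve? To hide another doubling, their geometric mean would have to double per nanogram of RNA, in step with PU.1. Some drift is plausible, but such matched movement from a polymerase subunit and a cytoskeletal gene is less so. We can check it directly in the copies per nanogram we already have. Total RNA per cell falls with maturation, so our result describes relative abundance.

We should therefore read the plateau as real: PU.1 mRNA rises during commitment and is then maintained. Maturation can continue because sustained PU.1 works with later factors such as C/EBPε, and protein can accumulate as division slows. Next, we would measure PU.1 protein by intracellular flow cytometry alongside CD11b, CD15 and CD16, then deplete it inducibly after day five to test whether it is still required.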